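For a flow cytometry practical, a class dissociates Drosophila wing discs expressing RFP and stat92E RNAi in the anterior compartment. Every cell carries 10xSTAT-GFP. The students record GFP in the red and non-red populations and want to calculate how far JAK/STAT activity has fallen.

JAK/STAT restrains its own ligand, Unpaired, so these depleted cells oversupplied their neighbours before dissociation.

Question 1: Are the non-red cells a normal baseline?

No. Extra Unpaired raises posterior signalling, sometimes enough to change cell fate.

Question 2: What should the class calculate?

Subtract autofluorescence, then divide each population's mean GFP by that of the matching population from separate discs without RNAi. Expect red below one and non-red above one.

Question 3: Which inhibitor would keep the effect local?

Truncated, dominant-negative Domeless would, because it traps Unpaired, although it may block less completely.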